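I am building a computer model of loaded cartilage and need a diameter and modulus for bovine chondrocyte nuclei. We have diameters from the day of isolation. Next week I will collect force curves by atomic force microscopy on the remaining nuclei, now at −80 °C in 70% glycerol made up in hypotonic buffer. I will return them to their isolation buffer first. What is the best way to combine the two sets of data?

Keep each force curve paired with the dimensions of the nucleus that produced it. Stored nuclei may stay roughly a quarter narrower and a third lower despite the buffer change, so your earlier diameters could give the fit the wrong geometry.

For every adhered nucleus, average its two optical axes and halve the result to get R. Find its height h from the contact positions on its top and on the substrate. Fit an adhesive two-plate model using a contact radius of √(R(2R − h)).

Even that fit describes a stored nucleus. Smaller nuclei tend to have higher apparent moduli, and extrapolation suggests that storage could inflate your value about twofold. Take both model inputs from fresh nuclei if you can.

To learn whether the stock is usable, divide a new isolation and test at least 20 fresh and 20 thawed nuclei with identical buffer, surface, indentation and frequency. Recheck size at your working delay and plot modulus against radius. The evidence for shrinkage is narrow, and bovine values need their own check.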